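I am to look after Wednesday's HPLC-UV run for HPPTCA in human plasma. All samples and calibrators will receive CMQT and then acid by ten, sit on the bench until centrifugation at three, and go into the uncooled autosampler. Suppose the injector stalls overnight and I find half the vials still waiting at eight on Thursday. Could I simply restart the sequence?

These peaks come from a labelled derivative that accumulates for about five hours at room temperature after the acid goes in. A stall would matter if some vials had been injected during that rise, because they would respond less than those run the next morning.

Here, ten to three gives every tube its full five hours before the first injection. The finished derivative keeps for at least 48 hours without cooling, and Thursday morning is only 17 hours on. I would clear the fault and resume with the same vials.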